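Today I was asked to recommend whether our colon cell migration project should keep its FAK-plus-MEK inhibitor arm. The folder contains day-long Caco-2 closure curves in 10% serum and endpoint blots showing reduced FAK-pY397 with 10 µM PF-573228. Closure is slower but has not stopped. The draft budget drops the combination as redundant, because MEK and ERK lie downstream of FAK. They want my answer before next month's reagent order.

Before deciding anything, I need phospho-ERK measured under the FAK inhibitor at one hour and at 24 hours. The redundancy argument assumes ERK is already down, and nothing in the folder shows that. Even assuming that serum holds it steady could be wrong. In Caco-2, this compound can send phospho-ERK above control within an hour and keep it high, around twofold by the next day, while pY397 and closure both drop. A MEK inhibitor would then have plenty left to inhibit.

I can't assume the rise either. Other groups get mixed answers, with ERK falling or staying put in different cells, and our density may matter. Here is how I'll find out.

First, I'll set up vehicle, each inhibitor alone and the pair, using the culture conditions and dosing schedule behind the closure curves. Both harvests get their own vehicle wells.

Second, I'll blot pY397, total FAK, phospho-ERK and total ERK throughout. MEK inhibition can raise FAK phosphorylation, so every arm needs all four. Only pY397 will decide whether FAK was inhibited.

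Third, I'll divide phospho/total for each treatment by phospho/total for the matching vehicle and test two-sided. A pilot will tell me how many repeats to run, with late ERK probably demanding the most.

Fourth, wherever the direction reverses, I'll fill in times and compare closure across those windows. PD98059 can suppress ERK early and leave it above baseline a day later, so a disappointing combination might simply reflect a short blockade.

Fifth, I'll challenge any overshoot with several doses and an unrelated FAK inhibitor. I don't want to spend the budget countering an off-target effect, and the feedback explanation remains untested.

If ERK is elevated or unchanged, the stated reason for cutting the arm disappears. If it is strongly suppressed at both times, redundancy becomes more credible. For now I'll ask them to keep the money reserved.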